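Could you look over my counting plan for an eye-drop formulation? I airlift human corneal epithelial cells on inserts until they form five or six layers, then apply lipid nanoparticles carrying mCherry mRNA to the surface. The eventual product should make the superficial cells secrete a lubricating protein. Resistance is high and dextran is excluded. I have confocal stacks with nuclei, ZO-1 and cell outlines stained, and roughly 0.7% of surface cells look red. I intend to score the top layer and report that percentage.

Go ahead and score the top layer. That choice causes trouble in cultures meant to be one cell thick, where stray unpolarized cells can rest on the sealed sheet, take up the dose and be mistaken for the polarized cells of interest. You have deliberately grown five or six layers, and the superficial cells are the ones your product must reach. Excluding cells because others lie beneath them would discard your target.

1. Choose field positions before viewing mCherry, and spread them across each insert.
2. With the red channel hidden, outline the superficial cells. Follow the surface locally, since it will rise and fall through the stack.
3. Set the fluorescence threshold on untreated tissue.
4. Calculate 100 × red superficial cells / all superficial cells examined.
5. Aim for about 100 positives, which gives roughly ±20% relative counting precision. At your frequency, that takes around 14,000 surface cells.

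Repeat with independent cultures, and label the result as the percentage of superficial cells expressing mCherry so that readers know the denominator.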